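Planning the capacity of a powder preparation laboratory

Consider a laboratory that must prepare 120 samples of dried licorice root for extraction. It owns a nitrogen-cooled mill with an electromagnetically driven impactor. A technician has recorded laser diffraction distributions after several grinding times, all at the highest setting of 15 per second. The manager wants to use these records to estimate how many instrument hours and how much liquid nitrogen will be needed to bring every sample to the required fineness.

A time budget is meaningful only after the impactor rate has been chosen. Particle size can fall and then rise again as rate increases, and prolonged grinding above the optimum may bring no improvement. Extrapolating from full-speed records can therefore commit a laboratory to long runs that never meet specification.

First, grind identical loads at 8, 10, 12 and 15 per second, using a 5-minute precool and four 3-minute cycles with 1-minute cooling intervals. Compare D[3,2] = 1/Σ(vᵢ/dᵢ), in which vᵢ is the volume fraction of diameter dᵢ, together with the 90th-percentile diameter. At the rate giving the finest product, test cycles lasting 1 to 5 minutes and adopt the shortest on the plateau. Because support for an intermediate optimum is limited, replicate that rate and those beside it, and verify that the powder meets specification.

For four cycles of t minutes, each run occupies 5 + 4t + 3 minutes. Multiply by the number of runs, add handling time, and estimate nitrogen from consumption measured under that program.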